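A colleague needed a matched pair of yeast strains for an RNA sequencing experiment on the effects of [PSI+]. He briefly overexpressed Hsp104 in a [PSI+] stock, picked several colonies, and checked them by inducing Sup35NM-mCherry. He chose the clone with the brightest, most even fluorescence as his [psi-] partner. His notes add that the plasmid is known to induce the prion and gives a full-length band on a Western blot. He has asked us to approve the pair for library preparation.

The libraries should wait, because he may be about to compare [PSI+] with [PSI+]. His uncured stock would probably have looked equally even with this reporter. The suspected cause is cleavage, which lowers the amount of whole fusion and leaves glowing fragments outside the aggregates.

His supporting checks do not help. The fusion can induce the prion while failing to display it, and a blot cannot say which products emit light. The TagRFP-T fusion is also heavily degraded but shows foci, apparently because its fragments are dark.

He should proceed as follows.

1. Treat every clone as unscored and switch to Sup35NM-GFP or Sup35NM-TagRFP-T. This is the essential repair. MG132 and deletions of PEP4 or PRB1 do not bring mCherry foci back.
2. Induce the clones beside a verified [PSI+] strain and a [psi-][pin-] strain, all with one construct and 50 µM copper sulfate. Include the parent. Stop at the earliest time that gives plain foci in the positive control. Without those foci, no clone can be called cured.
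3. Compare the percentage of cells containing foci with both controls. Note rings and rods separately, since cured clones that retain [PIN+] can start new aggregates.
4. Establish by semi-denaturing agarose electrophoresis that the parent has SDS-resistant Sup35 and the chosen clone lacks it. Alternatively, with a suitable nonsense marker, the parent should lose suppression after three passages on 4 mM guanidine hydrochloride, and the clone should already lack it.

If he wants to examine the original reporter, he can make non-denaturing glass-bead lysates of both controls expressing the mCherry or GFP fusion. He should mix in SDS buffer at room temperature to preserve fluorescence, run SDS-PAGE, and scan the gel with its wells attached. Less signal trapped in the positive's well and more in small bands, compared with GFP, would support cleavage without proving it.

Sequencing can begin once the new imaging and the independent test agree.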